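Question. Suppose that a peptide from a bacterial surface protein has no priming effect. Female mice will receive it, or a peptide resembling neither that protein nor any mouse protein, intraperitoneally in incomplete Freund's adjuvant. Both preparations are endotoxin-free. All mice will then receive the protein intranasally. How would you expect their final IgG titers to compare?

Model answer. Contaminating endotoxin might separate the groups, but both preparations are free of it. Predicting a tie, however, assumes that a substance chosen for being irrelevant is also inactive. Lack of resemblance argues only against specific recognition, and leaves other routes to the outcome open.

Here the first peptide does nothing by supposition, while nothing guarantees that of the second. The titers may tie, but the control mice may instead finish lower, making an ineffective peptide appear to enhance immunity.

An unrelated peptide can depress the response to later protein immunization about threefold, even when priming alone elicits no detectable antibodies or T cells. Diversion of immune resources is one unproven explanation, and the evidence is too limited to say how common the effect is. The experiment therefore needs a simultaneous adjuvant-only group, immunized identically. Under our supposition, the test group should match it, and a suppressive control should fall below both. Enhancement may be claimed only when the test group exceeds adjuvant alone as well as the unrelated peptide.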